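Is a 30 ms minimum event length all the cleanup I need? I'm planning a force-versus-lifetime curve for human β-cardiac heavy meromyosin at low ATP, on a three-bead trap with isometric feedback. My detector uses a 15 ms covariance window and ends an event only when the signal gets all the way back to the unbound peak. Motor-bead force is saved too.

Check the short gaps before applying that cutoff. Even your strict detector can end an event on a fleeting covariance rise during feedback. If myosin hasn't let go, the lifetime shrinks and the baseline gets sampled under load. Your cutoff may then delete the leftover pieces. This has only been noted in passing on one setup, with no established cause, so see what your own traces show.

Pull out gaps shorter than 30 ms, twice your window, and superimpose their motor-bead force on obvious detachments at comparable loads. Nearby unbound stretches tell you what counts as baseline. Near zero load, you can't tell the cases apart.

A practical rule, though not a validated one, is to bridge these gaps only if force stays away from baseline and outlasts normal relaxation. Bridging everything could turn real rebindings into falsely long events. Apply your cutoff and measure forces afterward, then fit both versions and report the fraction bridged.

Use the bridged events where force holds, keep the originals if it relaxes normally, and publish both fits if you can't tell.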